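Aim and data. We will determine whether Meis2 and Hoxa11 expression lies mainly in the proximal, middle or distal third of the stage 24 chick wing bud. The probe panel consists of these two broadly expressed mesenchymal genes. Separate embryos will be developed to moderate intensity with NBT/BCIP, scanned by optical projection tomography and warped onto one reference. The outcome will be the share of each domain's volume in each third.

Analysis. False overlap is a concern when dark signal from the thin apical ridge, as with Fgf8, is mapped against adjoining mesenchyme. This panel contains only broad, moderately stained domains, and a small boundary error will not change which third holds most of either one. The standard procedure therefore applies.

We will inspect each alignment, threshold consistently within each probe, and divide the positive volume in each third by the total positive volume in that bud. We will retain NBT/BCIP and ordinary warping, and assign each gene to the third with its largest mean share.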